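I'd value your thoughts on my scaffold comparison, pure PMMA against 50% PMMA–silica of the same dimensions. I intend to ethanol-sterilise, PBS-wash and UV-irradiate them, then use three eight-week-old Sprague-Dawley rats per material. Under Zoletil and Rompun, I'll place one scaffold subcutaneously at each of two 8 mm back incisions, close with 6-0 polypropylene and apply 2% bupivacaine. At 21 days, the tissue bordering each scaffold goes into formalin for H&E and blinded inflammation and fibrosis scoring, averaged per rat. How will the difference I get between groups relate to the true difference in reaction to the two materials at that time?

I start with what the scores respond to, which is inflammatory cells and fibrous tissue beside the implant, whatever brought them there. Cutting skin and opening a pocket produce both, so I would expect some macrophages and young scar at 21 days even if neither material provoked anything. Polypropylene adds a small reaction around each stitch, and bupivacaine can injure nearby muscle.

Could that create or hide a difference? Both groups get the same incisions, sutures and drugs, so this background should raise both scores similarly. To hide a real difference, it would have to push both towards the top of the scale or dominate the sampled tissue. By three weeks, a clean 8 mm wound in a young rat is well past its acute inflammation, and the remaining scar lies mostly along the incision, whereas the implant reaction follows the scaffold surface. I therefore expect a modest contribution, especially in sections taken away from the suture track. If the materials were equivalent, I would see similar capsules and similar, nonzero scores.

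I also wonder whether the preparation could change what is being compared. Ethanol can swell or craze PMMA, and retained solvent could irritate tissue. However, it would take prolonged soaking or poor rinsing to matter three weeks later, and an ordinary sterilisation followed by PBS washing makes that unlikely. Any roughness or particle shedding due to the silica is part of the composite's true behaviour.

So I expect your measured difference to track the true difference at 21 days, without substantial systematic bias in either direction. With three rats per material and coarse scores, it will be imprecise, and similar scores would not prove equivalence. A sham group would tell you how much of each absolute score comes from surgery, but you do not need one to compare the two materials.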